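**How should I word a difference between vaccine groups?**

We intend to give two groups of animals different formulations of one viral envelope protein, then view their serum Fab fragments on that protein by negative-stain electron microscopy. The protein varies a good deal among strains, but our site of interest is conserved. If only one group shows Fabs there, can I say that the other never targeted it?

**Best answer:** That claim needs another experiment. Rabbits immunized with the HIV-1 trimer AMC011 include animals whose gp41 subunit responses are missed on AMC011 yet appear on its relative AMC009. Should your protein do the same, the group difference could be false.

Find a stable related protein that retains your site. About 85% amino acid similarity within the same subtype is a sensible start, even if ELISA binding is weak. For every negative serum, make one complex with it and a fresh one with the vaccine protein, keeping Fab amounts and particle counts equal.

If new sites appear only on the relative, map both groups on both proteins and compare them per probe and combined. If the fresh vaccine complex adds sites, try replicates or more particles first.

**Comment:** How much can I trust this, and what if nothing new turns up?

**Reply:** The gain is established in those rabbits, but even there the pair gives only a minimum. Some second probes add nothing, as with the REJO trimer for selected rabbit sera that neutralize that strain. If neither run adds sites, stay with your vaccine protein and write "not detected with these probes."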